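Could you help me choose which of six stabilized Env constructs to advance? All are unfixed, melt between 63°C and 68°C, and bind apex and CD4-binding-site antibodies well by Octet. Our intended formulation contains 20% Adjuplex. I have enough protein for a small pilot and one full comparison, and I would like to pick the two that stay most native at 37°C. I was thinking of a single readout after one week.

Most people would first rank the day-seven ratios of apex to CD4-binding-site binding, expecting weaker trimers to open gradually. Here that could mean dividing background by background. Carbomer-lecithin can eliminate both signals within three days, even from thermostable trimers, so all six may tie at nothing.

1. Pilot one construct in the real formulation at 0, 2, 6, 12, 24, 48 and 72 hours, with a saline control. Read late samples at the lowest practical dilution against adjuvant blanks.
2. Calculate 100 × response / untreated starting response separately for each antibody, within the linear range. Add native gels and an open-form antibody, whose silence alone proves nothing.
3. Compare all six at times when the pilot still gives measurable binding. Melting temperature cannot substitute for this.
4. If you need week-long survival, compare them in saponin complexes, where about half the binding should remain, or after glutaraldehyde fixation.

These expectations rest on few trimers, hence the pilot. Your ranking will describe stability in vitro and will not establish vaccine performance.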